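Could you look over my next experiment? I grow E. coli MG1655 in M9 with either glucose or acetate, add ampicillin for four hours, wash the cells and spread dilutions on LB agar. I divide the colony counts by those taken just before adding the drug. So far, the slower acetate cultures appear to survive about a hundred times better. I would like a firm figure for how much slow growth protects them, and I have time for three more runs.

Change the counting first. Wall-damaged survivors can die on LB agar, so fast cultures may read fiftyfold low while slow ones barely suffer, inflating protection. Evidence for that size is narrow, so test your strain.

Before and after treatment, wash samples and make at least three tenfold dilution series in each culture's own drug-free M9, reaching sterile wells. Incubate until no more wells turn cloudy, possibly a week. Read a most probable number (MPN) table and divide after by before. Plate alongside, trusting colonies only for conditions where they match MPN.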